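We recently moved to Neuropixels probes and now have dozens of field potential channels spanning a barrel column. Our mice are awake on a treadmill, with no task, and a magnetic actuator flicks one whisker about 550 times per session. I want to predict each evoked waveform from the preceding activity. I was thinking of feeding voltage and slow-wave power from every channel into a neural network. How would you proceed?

Start with one channel near layer 4 and tune its frequency band. Slow-wave power, usually 1–5 Hz, is an anesthesia convention. In awake barrel cortex it can sacrifice around a third of the achievable prediction, and no network can retrieve discarded frequencies. Expect little from additional channels, while current source density inputs can make things worse.

Withhold 30% of each session. Reduce the initial 25 ms of each response, minus onset voltage, to two principal components. Regress their weights on two inputs. One is mean voltage over −10 to 0 ms minus that over −1000 to −200 ms, causally filtered. The other is the fraction of 1–50 Hz power falling within a candidate band during the previous two seconds.

Vary the band's bottom from 1 Hz upward and its top from 5 to at least 40 Hz, choosing by five-fold cross-validation on training trials. Without tuning, begin near 1–27 Hz.

Report withheld variance explained for your band and for 1–5 Hz. Require a gain beyond two resampling standard errors and chance performance on shuffled trials.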